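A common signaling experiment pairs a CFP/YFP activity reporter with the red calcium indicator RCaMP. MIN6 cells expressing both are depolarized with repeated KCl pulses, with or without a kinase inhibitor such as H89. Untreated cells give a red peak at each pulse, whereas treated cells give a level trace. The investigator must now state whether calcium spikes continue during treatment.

Decide this with a high-affinity indicator such as YC-Nano50. Early RCaMPs have a Kd near 1 μM and can stay flat under H89 while spikes persist; YC-Nano50's is about 50 nM. Co-express both indicators in sister dishes, omitting the activity reporter because it shares YC-Nano50's colors. Apply identical pulses with and without drug, and count reversible, pulse-locked yellow/cyan rises exceeding those from buffer exchanges. If only YC-Nano50 responds, report that spikes persist in parallel cells but RCaMP misses them. Evidence for this behavior is limited and uncalibrated, so leave their size unstated.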